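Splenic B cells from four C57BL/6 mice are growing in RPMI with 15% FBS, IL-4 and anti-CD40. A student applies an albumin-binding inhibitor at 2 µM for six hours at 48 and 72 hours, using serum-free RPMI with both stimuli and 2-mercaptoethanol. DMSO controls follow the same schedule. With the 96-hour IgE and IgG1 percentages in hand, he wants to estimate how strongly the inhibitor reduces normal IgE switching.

The usual estimate divides inhibitor IgE by DMSO IgE, but here both values come from cells twice deprived of serum glucocorticoids. That deprivation lowers IgE while leaving IgG1 almost intact.

Write normal IgE as B + G, where B survives the serum-free periods and G is the portion lost. If the inhibitor leaves fractions b and g of these portions, the desired ratio is (bB + gG)/(B + G). His experiment gives only b. An inhibitor of the steroid's contribution could therefore appear inactive.

He must restore G without albumin, which means adding dexamethasone or corticosterone to both pulses, initially at 100 ng/mL. Wash-matched, solvent-matched cultures from each spleen give B + G in continuous serum, B without supplementation, and X at each steroid dose. Restoration is complete when (X − B)/G is near one, and larger values indicate overshoot. All percentages should come from intracellular staining following 0.1% trypsin for one minute, cold serum and fixation.

Repeating inhibitor versus DMSO with that dose in both estimates the desired ratio.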